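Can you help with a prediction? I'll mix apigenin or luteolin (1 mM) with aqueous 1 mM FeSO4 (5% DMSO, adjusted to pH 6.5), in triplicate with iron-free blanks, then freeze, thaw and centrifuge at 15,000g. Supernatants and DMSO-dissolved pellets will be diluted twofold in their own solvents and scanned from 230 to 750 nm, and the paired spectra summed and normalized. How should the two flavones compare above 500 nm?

Let's draw the binding sites. Both flavones have the 5-hydroxy-4-keto site, but only luteolin has a catechol, whose ferric complex gives broad, long-wavelength charge-transfer absorption. We start with ferrous iron, so could oxygen run short? Air-saturated water holds roughly 0.25 mM, about enough for 1 mM iron, and handling supplies more while catechol binding speeds oxidation.

Both flavones are poorly soluble, so much of the colour will be in the pellets. DMSO could shift their bands or alter coordination, but shifts of perhaps tens of nanometres are small beside a band well over 100 nm wide, and are unlikely to reverse the ranking.

Now we check the detector. At up to 0.5 mM, rough absorptivities of 1,000 to 3,000 per molar per centimetre give visible absorbances up to 0.5 to 1.5 in a 1 cm cell. The ultraviolet bands could approach 10, so we need a shorter path or further dilution if we normalize to them.

We should expect luteolin to absorb clearly more above 500 nm, with a broad band or shoulder around 550 to 600 nm extending towards 700 nm. Apigenin should show only a weaker, declining tail, and the iron-free blanks almost nothing.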